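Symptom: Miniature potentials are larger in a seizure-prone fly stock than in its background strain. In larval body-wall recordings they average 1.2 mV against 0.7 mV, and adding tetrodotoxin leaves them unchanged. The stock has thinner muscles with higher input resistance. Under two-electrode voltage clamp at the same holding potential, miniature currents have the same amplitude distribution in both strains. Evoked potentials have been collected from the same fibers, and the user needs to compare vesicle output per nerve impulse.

Large minis in an excitable stock deserve a second look. Hyperexcitable terminals can produce spontaneous events that probably contain several vesicles, and these can persist in tetrodotoxin or calcium-free saline. Dividing by their mean then undercounts release, and quantal size has to come from the first evoked peak under conditions where most stimuli fail.

The voltage-clamp result shows that this is not happening here. Extra vesicles would enlarge the miniature currents too, yet those are normal. The same current simply produces more voltage in a thin, high-resistance fiber. Each strain's own mean mini is therefore a valid quantal size, and no calcium titration is needed. Proceed with the standard analysis.

1. Keep recordings with stable resting potential and input resistance, since drift would change the voltage produced by a vesicle between measurements.
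2. Average about 100 or more minis from each fiber to obtain q. Use that fiber's own value. Substituting the background strain's 0.7 mV would overstate the stock's release by about 70%.
3. Average the evoked potentials from the same fiber to obtain V. Use responses recorded without tetrodotoxin, with stimulation well above threshold and slow enough to avoid facilitation or depression.
4. Find D by subtracting the resting potential from the synaptic reversal potential. For a fiber resting at −70 mV with reversal near 0 mV, D is 70 mV.
5. Calculate m = V/[q(1 − V/D)]. The bracketed correction approximately accounts for the driving force lost during a large response. It matters here because high-resistance fibers depolarize further for the same release.
6. Compare m between strains at the same calcium concentration, treating larvae as the replicates.

If evoked currents were also recorded under clamp, divide their mean by the mean miniature current as a cross-check. That ratio needs no driving-force correction. Report the larger miniature potentials as a consequence of the muscle's electrical properties.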